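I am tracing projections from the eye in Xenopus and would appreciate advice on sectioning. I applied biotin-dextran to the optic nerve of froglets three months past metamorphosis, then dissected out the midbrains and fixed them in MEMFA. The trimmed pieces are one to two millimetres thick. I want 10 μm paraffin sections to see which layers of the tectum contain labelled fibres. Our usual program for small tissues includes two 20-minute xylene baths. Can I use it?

Yes, use your usual program. The species, fixative and tracer resemble those in a case that calls for different handling, but the tissue is what decides it.

Whole Xenopus blastulae and gastrulae are reported to section better after 12–16 hours in xylene. The proposed, untested reason is that their densely packed yolk gives up alcohol slowly, so brief clearing leaves regions that wax cannot enter. Your samples are brains from froglets well past metamorphosis, and their embryonic yolk was used up long ago. No benefit of overnight clearing has been shown for such tissue, and the ordinary concern about brittleness applies.

Dehydrate through your graded alcohols, run the two 20-minute xylene baths, and confirm that the pieces look translucent. Infiltrate with wax on your normal schedule, orient the midbrains for transverse sections, and cut at 10 μm. Take one labelled spare through sectioning and streptavidin detection first. If its tectal layers are intact and the fibres are visible, process the rest in the same way.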